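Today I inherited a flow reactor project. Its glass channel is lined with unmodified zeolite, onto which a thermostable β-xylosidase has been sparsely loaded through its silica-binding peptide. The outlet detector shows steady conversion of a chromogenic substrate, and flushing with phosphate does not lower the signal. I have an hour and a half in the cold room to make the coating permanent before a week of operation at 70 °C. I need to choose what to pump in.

Unmodified zeolite has no amines, so permanence depends on bonding the reversibly held enzymes to their neighbours. With so little time in the cold, the customary 0.5% glutaraldehyde could leave around half removable. I will fill the channel with 10% instead, mixing two parts 25% stock with three parts pH 6 phosphate, hold it for 1.5 hours at 4 °C, and flush. That dose is unproven in channels, and phosphate cannot expose weak attachment. I will therefore pump 1 M betaine through it and an untreated channel, expecting active effluent only from the latter.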